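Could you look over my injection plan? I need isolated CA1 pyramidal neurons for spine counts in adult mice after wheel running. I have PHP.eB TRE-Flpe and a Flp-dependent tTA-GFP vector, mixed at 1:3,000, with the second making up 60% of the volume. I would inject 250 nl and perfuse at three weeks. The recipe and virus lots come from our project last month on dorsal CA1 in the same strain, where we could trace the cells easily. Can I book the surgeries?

Yes, book them and use 1:3,000. A borrowed ratio causes trouble when the target cell type changes, because cells differ in how readily leaky Flpe switches labelling on. Purkinje cells, for instance, need roughly 30–300 times more driver than hippocampal neurons. You are returning to CA1 with the strain and virus lots that already gave you traceable cells, so there is no reason for a new titration. Make the mixture as before, inject 250 nl, wait three weeks and count spines on well-separated dendrites.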